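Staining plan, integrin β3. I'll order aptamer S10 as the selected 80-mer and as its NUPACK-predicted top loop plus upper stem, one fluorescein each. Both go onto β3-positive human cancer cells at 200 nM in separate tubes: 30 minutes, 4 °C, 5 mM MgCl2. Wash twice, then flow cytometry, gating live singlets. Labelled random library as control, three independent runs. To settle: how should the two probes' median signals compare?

With one fluorescein on each molecule, I expect the signal to follow the number of probes still bound after washing. The 80-mer gains no brightness from being longer, so the question is what trimming does to binding.

My main concern is that NUPACK predicts base pairing and does not identify protein contacts. The discarded sequence could contribute to binding or hold the upper stem closed. Still, an apical loop with its supporting stem is a common binding unit, while primer regions and lower stems are often dispensable. Staining at 4 °C in 5 mM magnesium also favours a short stem staying paired, and trimming may remove competing folds.

How much affinity would have to be lost? As a rough illustration, a dissociation constant of 50 nM gives 80% occupancy at 200 nM. Twofold weaker binding gives 67%, and twofold tighter binding gives 89%. I would need about a sixfold loss to halve the signal, or an off-rate fast enough to lose probe during the two washes. That is possible if an essential contact has gone, but it is not my first expectation with the loop and stem retained and the samples kept cold.

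I also wonder about differences unrelated to specific binding. Longer DNA can stick more, and a new neighbouring guanine can partly quench fluorescein. Live gating removes the stickiest cells, and the library estimates background for the full-length probe. With the same linker and buffer, I expect these effects to be modest, though enough that I would not rank affinities from a small brightness difference.

I expect both medians to sit clearly above the random library, with the truncated probe broadly comparable to full-length S10. That would show that the top loop and upper stem suffice for cell binding under these conditions. Which probe is slightly brighter can only be settled by the measurement.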